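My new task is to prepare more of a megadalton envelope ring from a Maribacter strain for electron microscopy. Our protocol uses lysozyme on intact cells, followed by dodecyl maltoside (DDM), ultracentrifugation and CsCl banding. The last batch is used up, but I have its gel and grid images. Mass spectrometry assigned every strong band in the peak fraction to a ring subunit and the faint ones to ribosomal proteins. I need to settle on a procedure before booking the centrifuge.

Adding lysozyme to intact cells can cause trouble when pieces of peptidoglycan apparently survive and hold OmpA-like proteins in large particles. The sign is a target fraction swamped by wall-binding proteins, and the response would be to digest the high-speed pellet after detergent lysis. Here, however, the strong bands are all ring subunits and the faint ones are ribosomal. Those identities come from mass spectrometry, so I am not being fooled by matching sizes. A later digestion would have nothing useful to remove and would expose the extracted rings to extra warmth and handling. I will keep our protocol.

1. I will grow and wash the cells as before, then treat them with lysozyme under our established conditions.
2. I will solubilise them in our usual DDM buffer, with nuclease and protease inhibitors.
3. I will remove debris at 10,000 × g for 25 minutes at 4 °C.
4. I will collect the rings from the supernatant at about 140,000 × g for 40 minutes at 12 °C.
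5. I will resuspend them in 10 mM Tris, 500 mM NaCl, 1% DDM and 5 mM EDTA, add CsCl to 30% (w/v), and band them at about 215,000 × g for 17 hours in a small swinging-bucket rotor.
6. I will dilute the fractions in buffer containing 500 mM NaCl and 0.5% DDM, then pellet and resuspend them so that CsCl does not reach the grids.
7. I will choose the best fraction by SDS-PAGE and negative staining, and confirm its major bands by mass spectrometry.

The usual cautions about interpretation still apply. If we have a subunit deletion strain, I will check that it yields no such rings. If the rings appear in pairs, I will try another detergent before calling that arrangement native. I will also remember that weakly bound inner-membrane components may not survive purification. None of this calls for a different procedure, so I can book the overnight run.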